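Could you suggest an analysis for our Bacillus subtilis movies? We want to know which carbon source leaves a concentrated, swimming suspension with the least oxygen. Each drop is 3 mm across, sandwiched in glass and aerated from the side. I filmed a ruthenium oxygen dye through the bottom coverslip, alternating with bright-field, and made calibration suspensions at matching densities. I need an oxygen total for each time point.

Ordinarily you would convert every pixel, but oxygen-starved cells may stop swimming and sink, dimming the centre so that it looks oxygenated. Your mixed calibration suspensions cannot reproduce that sediment.

Instead, trace any dense core from bright-field, afresh at each time point. Check under high magnification that your Bacillus have stopped moving there while those outside still swim. Record that area as inferred anoxic, then calibrate and integrate only the swimming ring. Its oxygen should approach zero at the traced border. Where no core appears, use the entire drop.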